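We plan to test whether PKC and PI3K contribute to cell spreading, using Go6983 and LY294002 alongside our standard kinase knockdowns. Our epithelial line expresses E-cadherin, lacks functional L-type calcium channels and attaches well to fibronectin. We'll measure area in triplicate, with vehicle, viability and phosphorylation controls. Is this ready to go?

When two drugs are scored against one shape change, I look for a third target that they have in common, since its contribution would be credited to both enzymes. This pair reportedly affects L-type channels. In osteocyte-like cells, that may make both kinases seem necessary for elongation despite clean controls, which is why unrelated inhibitors, activators and channel blockers are needed there.

That explanation requires a working channel, however, and your line has none. Nifedipine and diltiazem arms would have no L-type current to block, and your knockdowns already provide the ordinary independent evidence about each kinase. Run the experiment as written, and assign a role wherever drug and knockdown agree.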